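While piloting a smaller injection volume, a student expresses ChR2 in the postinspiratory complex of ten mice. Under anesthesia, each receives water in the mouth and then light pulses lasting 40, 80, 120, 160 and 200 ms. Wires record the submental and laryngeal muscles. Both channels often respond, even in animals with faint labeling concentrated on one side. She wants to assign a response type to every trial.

Start from what controls the end of a burst. Let P be pulse duration and D be burst duration.

A swallow is all-or-none. Once started, it runs for its own time T, so D ≈ T, and it outlasts short pulses. Its sequence also makes L, the laryngeal peak time minus the submental peak time, positive.

Activity sustained only by illumination instead begins after some latency c and ends with the light, so roughly D ≈ P − c. Nothing requires it to follow the swallowing sequence or spare the submental muscles. Sparse, asymmetric recruitment can thus produce two clear bursts, and their order can be reversed. A detector that merely requires both channels confuses these cases.

To separate them, measure L on each trial and fit D = a + bP for each animal and pattern.

- Assign "swallow" when L > 0, b ≈ 0 and activity outlasts short pulses.
- Assign "atypical mixed" when both channels burst within the pulse, L < 0 and b > 0.
- Assign "laryngeal activation" to mainly laryngeal, pulse-following activity, flagging borderline trials.
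- Assign "no response" to silence.

The reversal itself is thinly documented and its mechanism is uncertain. Check whether it accompanies low or unequal counts in blinded histology.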